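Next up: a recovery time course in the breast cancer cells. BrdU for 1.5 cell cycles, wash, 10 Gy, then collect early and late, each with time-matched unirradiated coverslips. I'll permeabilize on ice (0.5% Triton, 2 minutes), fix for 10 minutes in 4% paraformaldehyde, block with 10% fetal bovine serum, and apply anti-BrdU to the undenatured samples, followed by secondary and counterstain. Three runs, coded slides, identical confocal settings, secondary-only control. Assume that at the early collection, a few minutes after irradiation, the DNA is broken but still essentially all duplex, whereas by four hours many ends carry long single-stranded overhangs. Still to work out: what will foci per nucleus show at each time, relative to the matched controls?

Let's put numbers on the signal. At roughly 30 to 40 double-strand breaks per gray, we get 300 to 400 per nucleus. After 1.5 cycles, essentially every cycling cell has BrdU in at least one strand of each duplex, so many resected ends will expose a labelled strand. Overhangs of roughly hundreds to thousands of nucleotides, even at a few percent substitution of thymidine, offer several to tens of epitopes each, enough for foci with secondary amplification.

Against that, we have billions of base pairs of labelled duplex. Could weak binding there, or sticking to other material, masquerade as resection? Base pairing and stacking bury the epitope, which is why ordinary BrdU staining needs acid, heat or nuclease. Our brief cold extraction and formaldehyde fixation do not appreciably open the helix. The secondary-only control cannot test primary antibody specificity, but the unirradiated coverslips contain the same duplex and proteins, and the early sample adds the breaks. To fool us, background would have to become focal and rise severalfold only hours after irradiation, which is unlikely. Replication intermediates may give a little nuclear signal, while mitochondrial staining falls largely outside our nuclear mask.

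So we expect foci per nucleus to be low and close to the matched control at a few minutes, then clearly above control at four hours. The rise should be concentrated in S and G2 cells, plausibly tens of foci in responding nuclei, with many G1 cells staying near baseline. That increase reports resected single-stranded DNA.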